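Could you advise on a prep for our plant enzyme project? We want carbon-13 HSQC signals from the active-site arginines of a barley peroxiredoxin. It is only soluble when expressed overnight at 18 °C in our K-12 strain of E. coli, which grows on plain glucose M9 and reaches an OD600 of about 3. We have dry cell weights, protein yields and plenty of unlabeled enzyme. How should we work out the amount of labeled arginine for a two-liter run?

Most people would total the arginine in the new biomass and enzyme, then trust feedback inhibition to keep unlabeled arginine out. Expect that to underdose. In short BL21(DE3) inductions, the requirement is about double the budget, and the curve is sigmoidal: labeling is weak until around 40 mg/L and exceeds 85% at 80–120 mg/L. Labs differ on this, and your strain, density and overnight induction could move the threshold, so locate it yourselves.

1. Grow small cultures under your production conditions with 40, 60, 80, 120 and 160 mg/L of free arginine, added 30 minutes before induction.
2. Purify each sample and record its HSQC, along with one of concentrated unlabeled enzyme.
3. Divide labeled by reference peak heights. Call the methyl average s and each arginine Cδ–Hδ value R. Average 0.011 × R/s to estimate incorporation.
4. Fit a sigmoid against dose and take the lowest concentration on the plateau. Extend the series if it is still rising.

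If two liters at that concentration costs too much, shrink the culture.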